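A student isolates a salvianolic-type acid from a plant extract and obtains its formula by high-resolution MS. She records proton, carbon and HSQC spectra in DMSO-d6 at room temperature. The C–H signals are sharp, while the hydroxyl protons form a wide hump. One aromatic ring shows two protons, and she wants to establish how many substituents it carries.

**1. Can she call the ring tetrasubstituted?**

Not yet, because her C–H count is only a lower bound. In these acids, an aromatic or oxymethine signal can broaden into the baseline while its neighbours stay sharp. A trisubstituted ring then looks tetrasubstituted. Carbon signals can vanish too, so her other spectra cannot exclude this.

**2. What should she do first?**

She should integrate against a sharp one-proton signal and calculate: missing H = formula H − observed C–H − exchangeable H. She cannot simply assign the remainder to the hump. She should then add a few microlitres of D2O to the same tube and recount. OH and COOH signals will disappear, but she must look for peaks that appear, including broad ones.

**3. What if signals are still missing?**

She should record HSQC and HMBC near 328 K and read carbon shifts from the cross-peaks. These conditions rest on few compounds and may need adjusting. She can assign substitution once every coupling has a partner and the formula balances.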